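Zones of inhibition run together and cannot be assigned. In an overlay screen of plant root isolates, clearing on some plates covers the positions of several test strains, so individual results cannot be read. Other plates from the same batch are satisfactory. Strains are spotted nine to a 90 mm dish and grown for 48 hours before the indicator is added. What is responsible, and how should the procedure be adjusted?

The likeliest cause is one or two strong producers on a crowded plate. Nine spots sit only about 20 mm apart, and 48 hours gives a diffusible antibiotic time to reach its neighbours. Satisfactory plates from the same batch argue against a fault in the medium or indicator.

Retest only the strains from the unreadable plates, ideally one in the centre of each dish, keeping the 48 hours of growth so that results stay comparable. For further screening, use four or five spots per dish and test known strong producers separately. If zones are still too large, use 150 mm dishes or shorten growth to 24 hours, bearing in mind that this can miss slow producers.

Another possibility is that an isolate is spreading, as Bacillus and Pseudomonas from roots often do. Inspect the existing plates under angled light. A roughly circular clearing around a compact colony indicates diffusion, and its centre identifies the likely producer. A film or lobed growth within the clearing indicates swarming, or cells smeared during pouring.

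For spreaders, dry the plates well, spot only 2 µl and use 2% base agar. Killing the colonies with chloroform vapour before overlaying, using glass dishes in a fume hood, prevents regrowth. Any strain that remains unreadable can be tested as filtered culture supernatant in agar wells.

If you see clear streaks or detached patches without spreading growth, pouring may have swept a poorly diffusing inhibitor across the surface, so the nearest strain need not be the source. To check, pour duplicate single-strain plates from different marked sides and see whether the streaks follow the flow.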